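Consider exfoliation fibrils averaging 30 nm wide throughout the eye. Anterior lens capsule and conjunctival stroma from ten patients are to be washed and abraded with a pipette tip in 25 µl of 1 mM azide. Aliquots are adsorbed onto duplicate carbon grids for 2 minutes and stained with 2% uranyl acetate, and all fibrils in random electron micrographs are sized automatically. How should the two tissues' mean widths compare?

The measured mean will describe whatever fibrils reach the grid, since uranyl acetate outlines fibrils of any composition and the software sizes them all. The comparison therefore depends on what else each tissue sheds when abraded.

One concern is that scraping the lens capsule releases its collagen. The capsule, however, is a basement membrane built mainly from a type IV collagen meshwork, which should come away as sheets or amorphous fragments. Exfoliation material lies on its surface and is easily dislodged. A few zonular microfibrils may accompany it, but they are unlikely to be numerous enough to move the mean far.

Conjunctival stroma is quite different. It consists largely of fibrillar collagens I and III, with exfoliation deposits scattered among them. Washing will not remove this collagen, and abrasion vigorous enough to free the deposits will free collagen too. These fibrils are generally wider, roughly 40 to 100 nm. As a rough illustration, if 60 nm collagen made up only a fifth of the count, the mean would rise to 36 nm, and at half it would reach 45 nm. Such fractions are plausible, and collagen could well be the majority. Elastic microfibrils of about 10 to 12 nm would pull the other way, but are unlikely to offset it.

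The capsule samples should therefore average near 30 nm, while the conjunctival samples will probably show a larger mean and a broader, possibly multimodal distribution, even though the exfoliation fibrils are identical. The size of the gap will reflect the mixture released. A valid comparison requires identifying fibrils before sizing them, by excluding those with collagen's roughly 67 nm banding and preferably confirming exfoliation material with immunogold labelling, for example for LOXL1. Conjunctiva from patients without exfoliation, processed identically, would show the background population.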